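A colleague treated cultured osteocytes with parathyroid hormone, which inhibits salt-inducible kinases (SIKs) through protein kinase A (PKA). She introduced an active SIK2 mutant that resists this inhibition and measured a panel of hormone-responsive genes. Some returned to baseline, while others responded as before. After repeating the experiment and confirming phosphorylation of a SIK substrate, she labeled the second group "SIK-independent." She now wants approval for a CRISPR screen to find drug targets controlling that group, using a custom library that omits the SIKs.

The library should wait, because it may omit the very target she wants. The hormone inhibits several SIKs, and she has restored one. Genes governed mainly by SIK1 or SIK3 could behave exactly like her second group. Repetition would reproduce that pattern, and a shared substrate shows only that the mutant is active. I recommend the following work, with most effort on the fourth step.

1. Establish which SIKs these osteocytes express and which the hormone inhibits. If SIK2 is the only one, this objection falls away.

2. Apply two chemically distinct pan-SIK inhibitors separately, without hormone, and verify inhibition. If both mimic the hormone's effect on the second group, another SIK is a strong suspect.

3. Knock down the hormone receptor and PKA in turn during treatment. A smaller response places the genes downstream of them. PKA has many other substrates, so this alone cannot implicate the SIKs.

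4. Knock down each expressed SIK individually, confirm that the others are spared, and measure both gene groups side by side. If the isoforms divide the work, the rescued genes should follow SIK2 and the remainder should follow a relative. If no single knockdown has an effect, combine them to look for redundancy.

5. Express an active, PKA-resistant form of the implicated isoform during treatment. Knockdown shows that the kinase controls a gene, whereas this rescue tests whether its inhibition accounts for the hormone's action.

For now, the label should read "not restored by SIK2," and her diagram should leave SIK involvement open. Where steps two through four agree, the other isoform is the probable mediator and belongs on her target list. A screen outside the family is justified for genes that ignore verified pan-SIK inhibition, or that remain unrescued when all relevant SIKs are restored.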